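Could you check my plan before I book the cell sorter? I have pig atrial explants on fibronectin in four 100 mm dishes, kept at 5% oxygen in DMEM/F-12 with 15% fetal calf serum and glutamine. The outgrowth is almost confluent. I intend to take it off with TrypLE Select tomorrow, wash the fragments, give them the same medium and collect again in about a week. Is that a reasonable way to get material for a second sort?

Yes, go ahead with that plan. Repeat harvests can fail in serum-free cultures, where the enzyme probably removes fibronectin and the medium may leave the surface without attachment proteins. Your 15% serum replenishes such proteins at every feed, so you should not need to recoat.

Digest at 37°C only until the outgrowth lifts, within roughly eight minutes. Collect the cells, wash gently enough to keep the fragments anchored, and refeed as usual. Book the second sort provisionally for next week, and confirm it when the new outgrowth approaches confluence.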